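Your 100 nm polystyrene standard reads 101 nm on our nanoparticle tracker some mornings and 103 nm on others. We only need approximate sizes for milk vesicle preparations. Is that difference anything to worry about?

No, that is normal. A 2 nm shift is about 2%, well within ordinary day-to-day variation for nanoparticle tracking, and both readings are close to the nominal size. Small differences in temperature, focus and which particles get tracked easily account for it. Milk vesicle preparations span a far wider size range, so there is no need to recalibrate or correct your results.

A few habits will keep things comparable:

- Run freshly diluted beads at the start of each session and log the result. I'd investigate a steady drift or repeated readings more than about 5% from the certified size, starting with a fresh dilution, a flush and a check for bubbles.
- Keep camera and detection settings consistent between vesicle samples. Vesicles scatter less than polystyrene, so they usually need higher sensitivity than the beads.
- Dilute in filtered PBS to your instrument's recommended range, check a buffer blank, and take three to five recordings per sample.
- Report the mode or median with the spread. Rounding to the nearest 5 or 10 nm is plenty.

With milk, the bigger uncertainty is that casein micelles overlap vesicles in size and are counted alongside them, so consistent casein removal matters much more than those 2 nm.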